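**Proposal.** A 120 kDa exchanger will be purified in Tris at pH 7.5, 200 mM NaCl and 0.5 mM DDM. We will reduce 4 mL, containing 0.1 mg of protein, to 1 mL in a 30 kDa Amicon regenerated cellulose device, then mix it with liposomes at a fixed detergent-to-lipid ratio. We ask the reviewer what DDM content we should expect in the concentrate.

**Review.** The ratio rests on an unmeasured quantity, namely how much of an associating solute remains after ultrafiltration. It is natural to treat the cutoff as a sharp boundary, but such solutes may be kept fully, partly or hardly at all. The explanation is not known.

With micelles of about 70 kDa, the authors might assume complete retention and expect 2 mM free DDM, which would be somewhat high. Assuming free passage would give 0.5 mM, about threefold too low, and the liposomes would receive more detergent than intended.

The proposal should use an empirical factor for its own device and starting concentration, because micelle mass and cutoff do not predict the outcome. Dilute DDM accumulates in this unit, and in 50 kDa cellulose, yet passes through 50 kDa PES. The relevant factor is about 0.64, so the estimate is 0.5 × [1 + 0.64 × (4 − 1)], or roughly 1.5 mM. That makes 1.5 µmol of free DDM, with bound detergent probably adding less than 0.4 µmol.

These factors have had little replication. I would ask for an identical spin without protein, with detergent balanced across feed, retentate and filtrate, and for an assay of the actual concentrate before the lipid amount is fixed.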